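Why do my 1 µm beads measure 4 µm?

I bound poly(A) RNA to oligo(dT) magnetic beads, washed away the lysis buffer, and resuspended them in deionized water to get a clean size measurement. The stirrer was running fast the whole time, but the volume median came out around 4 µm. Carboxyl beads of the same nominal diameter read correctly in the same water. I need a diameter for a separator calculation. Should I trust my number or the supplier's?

You are probably measuring clumps that formed in the water. RNA-loaded beads can grow to about 3–6 µm there in a few minutes, even with fast stirring. Surprisingly, they stay around 1.1 µm in Tris with 0.5 M LiCl and 1% SDS, so removing salt does not guarantee single beads. Carboxyl beads stay separate in water, which means your control only vouches for the instrument.

Put the loaded beads back into your actual process buffer and probe-sonicate them. One minute at about 50 kW/m³ suits 0.4 L, and that setting warms plain water by about 0.7 °C per minute. Using your highest bead concentration, measure in buffer right away and then every five minutes while stirring. Look under a microscope too, and check binding capacity and RNA quality afterward.

Design the separator for the single-bead diameter, because using 4 µm would overpredict capture. Keep checking the feed size during runs.

The likely explanation is that RNA links beads and SDS stabilizes them, but this is unproven, so verify the behaviour with your own beads and liquids.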